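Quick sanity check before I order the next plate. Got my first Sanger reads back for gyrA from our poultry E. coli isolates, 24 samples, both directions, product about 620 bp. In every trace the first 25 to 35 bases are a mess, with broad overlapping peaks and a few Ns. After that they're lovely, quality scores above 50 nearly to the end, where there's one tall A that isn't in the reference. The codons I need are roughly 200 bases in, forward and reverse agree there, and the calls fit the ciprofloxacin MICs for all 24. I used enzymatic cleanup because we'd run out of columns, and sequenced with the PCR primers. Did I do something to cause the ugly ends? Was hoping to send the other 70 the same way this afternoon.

You did nothing wrong, and you can send the other 70 the same way. The first 25 to 35 bases are messy in almost every Sanger read because very short fragments resolve poorly in the capillary. The tall final A is normal too: the polymerase adds an untemplated A when it runs off the end of the product.

Enzymatic cleanup and sequencing with the PCR primers are both standard, and quality scores above 50 show they're working well. Trim both ends before aligning so they don't appear as variants, and keep checking the resistance codons by eye in the traces.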